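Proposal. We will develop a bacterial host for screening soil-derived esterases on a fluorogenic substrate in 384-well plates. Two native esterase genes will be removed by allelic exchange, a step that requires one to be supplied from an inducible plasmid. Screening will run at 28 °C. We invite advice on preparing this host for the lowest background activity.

Review. The host inherits a helper from its own construction. Such helpers look indispensable, but an exchange can fail even when its product would be healthy, and switching a helper off seldom silences it completely. Here, leaked esterase would raise the background, and weak hits would be lost.

I recommend trying to cure the plasmid before considering depletion, because the completed host may grow well without it. Allow several days of daily 1:1,000 passages without selection or inducer, and check the earliest sensitive clones by PCR. Budget for sequencing the parent and the host before and after curing. Any unplanned mutation should be tested for effects on growth and fluorescence, both by complementation and by disruption in the parent. Then establish the background in the verified null, grown without antibiotic or inducer.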